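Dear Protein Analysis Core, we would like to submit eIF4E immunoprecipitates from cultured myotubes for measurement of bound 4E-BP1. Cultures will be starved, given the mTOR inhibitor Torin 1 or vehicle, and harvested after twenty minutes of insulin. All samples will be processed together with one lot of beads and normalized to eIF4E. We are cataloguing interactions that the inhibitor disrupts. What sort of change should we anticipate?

Thank you for the details. Batch variation, which most clients ask about, should be small with your shared processing. Please consider, though, that the drug is present while a hormone is rearranging the proteins that you measure. Some signals work by removing a bound partner. Interrupt one of those, and the partner stays where it was, making the inhibited sample the richer one.

Insulin promotes phosphorylation of 4E-BP1 through mTOR, which releases it from eIF4E. You should therefore anticipate more 4E-BP1 with Torin 1, and a catalogue restricted to losses would miss a major effect.

Don't count on the proteins re-equilibrating in the tube. In fibroblasts overexpressing KSR1, EGF rapidly releases calmodulin from that scaffold, the antagonist CGS9343B blocks the release, and the contrast remains after hours of immunoprecipitation. That drug leaves resting binding unchanged. Yours may also raise it by suppressing residual mTOR activity, and your two groups couldn't separate these effects.

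Please send an insulin-only series first, at 0, 5, 10, 20 and 30 minutes, with phosphatase inhibitors in the buffer, so we can locate the plateau. Follow it with at least three independent sets of vehicle and Torin 1, each with and without insulin. We'll scale the unstimulated vehicle ratio to 1 and report both the baseline and the insulin-induced change for each treatment. Blocked release should appear as a fall with vehicle that shrinks toward zero with the drug.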